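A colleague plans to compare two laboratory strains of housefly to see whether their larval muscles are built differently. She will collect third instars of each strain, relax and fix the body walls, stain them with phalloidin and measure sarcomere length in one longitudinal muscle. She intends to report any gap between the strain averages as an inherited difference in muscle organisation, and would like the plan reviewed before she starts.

Choosing one instar and one muscle is the natural first move, but it may leave body size uncontrolled. In the relaxed ventral-longitudinal muscles of Drosophila, bigger larvae have longer sarcomeres, very probably even among third instars. Labs have had mixed results on this, and it isn't established for houseflies, so she needs her own check.

She should take about 20 third instars of one strain, from small to large and as close in age as possible. All must be pinned alike, because stretching lengthens both fibres and sarcomeres. She should then plot sarcomere length against fibre length for her chosen muscle and multiply the slope by the difference in mean fibre length between strains. The product estimates the gap that size alone could create.

If it is clearly trivial beside the difference she hopes to detect, her plan can stand. Otherwise she should include fibre length as a covariate. That correction is unproven and can conceal a true effect if sarcomere changes alter fibre length, so she should present the strain comparison both with and without it.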